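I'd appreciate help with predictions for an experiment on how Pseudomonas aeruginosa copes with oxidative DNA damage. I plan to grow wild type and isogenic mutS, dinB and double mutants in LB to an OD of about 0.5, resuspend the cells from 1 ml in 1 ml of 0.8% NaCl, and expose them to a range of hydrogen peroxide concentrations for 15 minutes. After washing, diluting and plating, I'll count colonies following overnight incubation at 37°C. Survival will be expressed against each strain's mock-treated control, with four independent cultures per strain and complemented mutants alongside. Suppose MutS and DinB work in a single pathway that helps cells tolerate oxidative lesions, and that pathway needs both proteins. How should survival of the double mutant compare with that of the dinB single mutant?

Let's draw one pathway with two required parts, MutS and DinB. If we remove DinB, the pathway stops. If we then remove MutS as well, there is no further protection from that pathway to lose.

We should ask whether the strains really receive the same dose, since cells at this density can consume appreciable peroxide in 15 minutes. To distort our comparison, though, losing mutS would have to change catalase activity substantially in the dinB background. These are isogenic strains harvested at the same density and treated in fresh saline, and neither protein is an established catalase regulator, so we have little reason to expect that.

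We might also worry that mutS strains accumulate secondary mutations. A variant would need to make up a sizeable share of the survivors to matter, and one brief exposure allows no outgrowth under selection. Independent cultures and complementation should expose the occasional odd lineage.

So we expect the double mutant to survive about as well as the dinB single mutant, with no added sensitivity. Both should resemble the mutS mutant and fall below wild type at doses giving measurable killing. Complementing either single mutant should restore survival, whereas the double mutant should need both genes back.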